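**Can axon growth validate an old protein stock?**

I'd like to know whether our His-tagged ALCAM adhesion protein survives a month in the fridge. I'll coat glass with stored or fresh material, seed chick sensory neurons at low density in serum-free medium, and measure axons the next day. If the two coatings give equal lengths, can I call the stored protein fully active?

**Best answer**

You're testing for the loss of something in a system that may have its own replacement. Whenever a substitute is on hand, having the real thing and lacking it look alike. Bacterial mutants that struggle without manganese can grow normally given a little iron, possibly because their enzymes use that instead.

Your substitute would come from the cells, which apparently deposit their own proteins on glass. Even in sparse, serum-free, one-day cultures, axons can reach roughly 150 µm with or without ALCAM. A ruined stock could therefore pass your test. Experience is mixed across labs, so run an uncoated coverslip to see whether this applies to yours.

To judge potency, make growth depend on the protein you supply. Use gold nanodot arrays with the surrounding glass passivated by PEG-silane. Load the dots with thiol-NTA and nickel, then bind each stock by a membrane-proximal tag, which fixes its orientation. Try spacings from 30 to 140 nm and count attached cells too, since length can stay level over much of that range. A weakened stock should lose attachment at closer spacings than a fresh one. PEG-only glass must remain essentially empty.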